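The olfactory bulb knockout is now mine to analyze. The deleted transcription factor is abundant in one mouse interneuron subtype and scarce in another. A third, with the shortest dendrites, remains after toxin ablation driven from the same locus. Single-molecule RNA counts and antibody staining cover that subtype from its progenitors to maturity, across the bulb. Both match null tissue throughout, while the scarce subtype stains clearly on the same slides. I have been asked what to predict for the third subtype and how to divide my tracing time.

I will base the prediction on the direct expression measurements, and they say to expect no cell-autonomous change in the third subtype. The assays can see a scarce product, yet they find neither RNA nor protein in these cells at any stage. Deletion has nothing detectable to take away.

Had I only known that the cells outlasted ablation, I would be more careful. A faintly active locus can leave a neuron alive while supplying a useful amount of factor, and then already short dendrites can become shorter in the knockout. That requires some expression, which these slides give me no reason to suspect.

Most of my tracing time therefore goes to the two expressing subtypes. I will include a standard sample of the third as a comparison, choose matching bulb regions, and have someone code the filenames. For each mouse I will record cell density, mean dendritic length and mean branch number, then compare genotypes. Should the third subtype differ after all, I will look first at sample handling and altered input from its neighbors.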